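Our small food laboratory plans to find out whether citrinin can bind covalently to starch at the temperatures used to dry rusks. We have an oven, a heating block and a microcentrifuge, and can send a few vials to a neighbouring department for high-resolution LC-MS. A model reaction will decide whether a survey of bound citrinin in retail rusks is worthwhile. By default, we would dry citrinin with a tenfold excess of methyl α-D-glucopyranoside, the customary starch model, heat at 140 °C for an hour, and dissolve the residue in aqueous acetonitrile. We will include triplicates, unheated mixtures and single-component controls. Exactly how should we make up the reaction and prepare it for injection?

A negative result would cancel the survey, so the model must give citrinin a fair chance to react. Methyl glucoside melts near 170 °C, about 30 degrees above the planned temperature, and citrinin is also solid at 140 °C. If they crystallise separately on drying, only their surfaces meet. For micrometre crystals, that is under one percent of the molecules, which a tenfold excess cannot rescue. Baked starch is largely amorphous and holds some water, so it could react where this model fails.

Adding a drop of water wouldn't reliably help. It would leave an open vial in minutes, and even a sealed 2 mL vial holds about 4 mg as steam. Tens of milligrams of gelatinised starch would provide a more realistic matrix, but that changes the workup. Aqueous acetonitrile would leave the polymer, with any bound citrinin, in the pellet. I need to digest it into fragments first, under mild conditions that spare possible ester links.

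Sensitivity looks adequate. Converting 0.1% of 100 µg citrinin gives 50 ng/mL in a final 2 mL, probably detectable even across several products. Citrinin will partly decompose, so the search should include sugar conjugates of its decarboxylated products. The planned unheated mixtures and retention times should expose clusters formed in the ion source.

The dry glucoside carries too much risk of a false negative, so I would use starch. I'd mix 100 µg citrinin in a little aqueous ethanol into 50 mg pregelatinised starch, dry it gently, add 10 µL water and heat for an hour at 140 °C in a pressure-rated 2 mL vial. After cooling, I'd disperse it in 1 mL of 20 mM ammonium acetate at pH 5.5 and digest overnight at 37 °C with α-amylase and amyloglucosidase, treating all controls identically. Then I'd add 1 mL acetonitrile, spin at 15,000 g for ten minutes and submit the supernatant for 2 µL injections, with the early glucose peak diverted to waste.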